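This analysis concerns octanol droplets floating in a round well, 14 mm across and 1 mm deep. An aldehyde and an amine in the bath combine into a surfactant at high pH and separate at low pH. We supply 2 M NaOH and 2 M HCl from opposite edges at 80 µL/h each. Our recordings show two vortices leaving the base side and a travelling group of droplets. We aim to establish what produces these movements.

The natural first step is to read flow leaving the base as Marangoni flow. However, feeds this concentrated can create paired vortices without surfactant, possibly through buoyancy. We will therefore omit the aldehyde and the amine in turn, holding feeds, depth and rate constant. Each run will receive two separate scores: circulation, from velocity maps averaged over two minutes, and droplet grouping. Anything surviving both omissions does not require the surfactant. If only grouping disappears, we will credit the surfactant with grouping and compare vortex speeds for any additional contribution.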